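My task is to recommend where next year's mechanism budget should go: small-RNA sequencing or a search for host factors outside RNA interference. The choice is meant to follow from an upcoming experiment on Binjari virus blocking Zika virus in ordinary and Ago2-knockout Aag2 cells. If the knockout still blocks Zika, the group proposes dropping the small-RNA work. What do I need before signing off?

The whole budget decision rests on the knockout being a fair host, and I cannot assume that. Acute Binjari infection pushes its viability below half of normal in some four days. Ordinary Aag2 cells lose nearer a quarter. Zika could fail in the knockout through injury or through competition for resources, even if Ago2 does the blocking in normal cells. We might then abandon the right pathway. Equal densities and agreeing Zika-only controls would give us no warning.

I will ask for a pilot first, with Binjari-only and untreated triplicates of both lines, assessed by microscopy and MTT on the challenge and collection days. Each line gets compared with its own untreated wells. This tells me whether the comparison is usable, though not why Zika fails.

If both stay similarly healthy, I also want viability after both viruses and comparable intracellular Binjari loads. Only then can the knockout steer our spending.

Otherwise, I will record Ago2's contribution as unknown, keep the small-RNA work in the budget, and base the follow-up on virus-cleared wild-type Aag2.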